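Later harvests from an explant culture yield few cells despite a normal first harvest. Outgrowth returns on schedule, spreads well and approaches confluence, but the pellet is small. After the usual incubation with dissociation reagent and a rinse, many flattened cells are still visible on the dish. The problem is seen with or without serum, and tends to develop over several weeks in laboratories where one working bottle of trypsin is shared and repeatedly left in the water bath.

The trypsin has most likely lost activity, because it digests itself during repeated warming. The cells are growing normally but staying on the dish.

Rinse twice with calcium- and magnesium-free PBS, then add freshly thawed 0.05% trypsin-EDTA for three to five minutes at 37°C. Check for rounding and detachment under the microscope before collecting. Testing old and fresh trypsin on matched dishes confirms the cause within minutes, and poorly harvested dishes can be harvested again.

If fresh trypsin also struggles, matrix accumulated in the older cultures is the next suspect. Harvest before confluence and try 0.25% trypsin, or collagenase at about 1 mg/mL for 15 to 30 minutes beforehand.

Store single-use aliquots at −20°C and warm only what is needed, or switch to the more stable TrypLE.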